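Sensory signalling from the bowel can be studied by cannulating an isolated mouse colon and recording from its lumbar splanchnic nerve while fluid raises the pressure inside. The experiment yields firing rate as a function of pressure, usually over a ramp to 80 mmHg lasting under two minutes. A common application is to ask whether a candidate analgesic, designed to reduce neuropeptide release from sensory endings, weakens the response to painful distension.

Such drugs need prolonged, high-pressure distension. Brief ramps evoke no detectable substance P component, so effective inhibitors can appear inactive. Record two mild reference ramps to 40 mmHg at 1 mL/h, apply drug or vehicle, and then distend at that rate to 120 mmHg over about 10 minutes. Express firing above rest as a percentage of the second reference ramp's peak increase, and compare groups. Roughly a third of this response depends on substance P signalling. Evidence is limited, so confirm that an NK1 receptor antagonist reduces it in your preparation.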